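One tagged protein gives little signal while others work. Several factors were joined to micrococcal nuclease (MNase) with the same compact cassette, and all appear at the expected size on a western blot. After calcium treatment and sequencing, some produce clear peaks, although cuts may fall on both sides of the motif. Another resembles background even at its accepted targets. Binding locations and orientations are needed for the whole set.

Rebuild with a linker of about 33 mostly hydrophilic residues before deciding that the silent factor does not bind. Use eight vector-encoded residues followed by 3×FLAG and a few joining residues, all between factor and enzyme. A linker near 8 residues can prevent cleavage, probably by leaving MNase short of the DNA, and it need not improve resolution for the others. Then work through these steps.

1. Review the domain maps. To obtain directional cuts, attach MNase to whichever end is held nearer the bound DNA. A long tail or intervening domain can permit cutting on either side, so consider switching ends.

2. Keep the long version in the shared cassette. If you still want a short one, run both in parallel for each protein.

3. Stop digestion about 30 seconds after adding calcium, and use that sample for locations and orientation. Judge orientation only at strong motifs (p < 0.001), as weak ones may show no bias.

4. Orient sites by motif strand and average fragment ends at each base over 100 bp. Scale counts by genome size divided by mapped fragments. Subtract free nuclear MNase scaled likewise.

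5. Confirm the repair by comparing known sites with random regions. Look for enrichment of around tenfold or higher.

6. Compare the flanks. Cutting on one side shows orientation, but equal cutting does not rule it out. Cleavage within a two-part motif may simply mark its exposed spacer.

7. Do not rely on longer digestion to rescue the map. If you take a 20-minute sample, confirm its poor-motif peaks with an independent assay. Labs disagree about them, and free MNase cannot exclude stray cutting in open chromatin beside real sites. Put random positions through the same motif search and alignment. Be suspicious if your peaks resemble them in DNA shape yet lie much closer to strong sites.

The recommended length is a working value from sparse yeast evidence, and linker composition may also matter. Support for switching ends is thinner still, so compare both fusions in your own system.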